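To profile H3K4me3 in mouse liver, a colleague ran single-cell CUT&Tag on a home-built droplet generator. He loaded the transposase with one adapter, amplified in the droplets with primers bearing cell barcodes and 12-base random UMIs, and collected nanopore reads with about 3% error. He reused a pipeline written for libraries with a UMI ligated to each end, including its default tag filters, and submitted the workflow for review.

The single adapter is the detail that matters, because it gives every strand mutually complementary ends. Such a strand can probably loop back during PCR and extend its untagged 3′ end along its own barcode and UMI. Most dual-barcode reads should consequently repeat one UMI, with different UMIs appearing where another primer supplied the second tag.

His pipeline assumes otherwise. Independently ligated UMIs coincide with probability near 4^(−L) for length L, and neither they nor fragments with two different adapters should show this copying. Any inherited filter against repeated UMIs must be switched off, as it could remove around half of his usable reads.

The revised workflow should first extract both tags and reverse-complement one. It should correct the cell barcodes against each other and divert irreconcilable pairs as possible chimeras.

It should then compute the edit distance between the UMIs on each read. He can expect a dominant peak at zero, trailing into sequencing errors, and a lesser one around 7–8. With error rate e, the chance that real copies look identical is about (1−e)^(2L), just under half at his accuracy. He therefore needs a tolerant boundary between the peaks, chosen so that UMIs shuffled within a cell rarely qualify.

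Matched, unmatched and single-barcode reads should all go forward, with UMI consensus taken only for the matched ones. Deduplication should use cell barcode and insertion coordinates. Since repriming can introduce further UMIs, he should count those among duplicates before using them to count molecules.

For validation, matches should be far more frequent than after shuffling, and the unmatched peak should follow the shuffled curve. Matched reads should have varied UMIs and align once, unlike artifacts in which the insert is followed by its reverse complement. A low match rate should send him back to tag extraction and orientation.

Roughly 80% matching is only a guide. It rests on one platform and an inferred mechanism, so he should report the fraction for his own device.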